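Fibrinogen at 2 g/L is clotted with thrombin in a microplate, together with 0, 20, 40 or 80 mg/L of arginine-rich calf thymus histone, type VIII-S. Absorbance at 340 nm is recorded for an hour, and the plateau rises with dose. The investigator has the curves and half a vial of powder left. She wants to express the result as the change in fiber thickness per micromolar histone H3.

Begin with how the powder is made. Thymus histones are separated into broad fractions, and "arginine-rich" describes the amino acid content of one of them. H4 fits that description as well as H3 does, and core histones co-purify. Expect mostly H4 and H2 variants, with too little H3 to justify even "H3-enriched." This ranking rests on one laboratory's evidence, so measurements of the actual lot take priority.

Now let C be the total concentration in mg/L and f the mass fraction of one histone. That histone contributes fC mg/L. Dividing by its molecular mass M in kDa gives:

Concentration in µM = fC/M.

Calling the powder H3 sets f to 1 and overstates the dose by 1/f. If f were 0.1, the top dose would hold 0.52 µM H3 instead of 5.2 µM. Moreover, every component rises together along the series, so even a corrected axis cannot assign the effect to H3. The procedure follows from these two points.

1. Report the existing doses as mg/L of mixed core histones, with the lot number.
2. Answer the H3 question with recombinant or individually purified H3.
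3. Estimate the leftover powder's composition by tryptic LC-MS/MS, grouping variants into families and counting shared peptides once. Low H3 does not imply a failed digest.
4. Because trypsin cuts H3 into short, easily missed peptides, cross-check by 15% SDS-PAGE or quantitative immunoblotting against purified standards.
5. Only then calculate molarities, taking M as 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B.
6. Compare clots with and without this lot under identical conditions, using electron microscopy before equating turbidity with thickness.

The reasoning cannot be run backward from clot to composition. Type VIII-S can thicken or thin fibers and raises turbidity to varying degrees, for reasons still untested, so neither readout identifies the fraction.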